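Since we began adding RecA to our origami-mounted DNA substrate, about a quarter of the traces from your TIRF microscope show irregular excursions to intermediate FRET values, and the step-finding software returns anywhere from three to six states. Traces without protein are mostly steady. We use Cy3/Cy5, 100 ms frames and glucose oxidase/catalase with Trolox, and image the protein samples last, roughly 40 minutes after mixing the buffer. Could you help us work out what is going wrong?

I'd suspect the ageing buffer first. Glucose oxidase produces gluconic acid, and in a weakly buffered sample exposed to air, 40 minutes can lower the pH enough to affect both the dyes and RecA. Brief Cy5 dark periods then average into intermediate values at 100 ms. Because you always image protein last, buffer age and RecA are confounded.

The quickest test is to reverse the order, imaging RecA in fresh buffer and DNA alone after 40 minutes, and measuring the pH of both. If the excursions follow age, add the enzymes just before each sample, use 50 to 100 mM Tris and seal the chamber. Pyranose oxidase with catalase is a good replacement for long sessions.

If they follow RecA, you're probably seeing partial filaments growing and shrinking. These give a near continuum of distances, which would explain the inconsistent state count. About 1 µM RecA with 1 mM ATPγS should settle them into a steady, extended state.

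RecA can also brighten Cy3 or disturb Cy5 by binding nearby. Real distance changes give anticorrelated signals with constant gamma-corrected total intensity, while alternating red excitation exposes Cy5 blinking directly. Move a label if it's affected.

Until that's settled, don't interpret the fitted states. If the motion proves real, try 20 to 30 ms frames and report the fraction of time spent in excursions.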